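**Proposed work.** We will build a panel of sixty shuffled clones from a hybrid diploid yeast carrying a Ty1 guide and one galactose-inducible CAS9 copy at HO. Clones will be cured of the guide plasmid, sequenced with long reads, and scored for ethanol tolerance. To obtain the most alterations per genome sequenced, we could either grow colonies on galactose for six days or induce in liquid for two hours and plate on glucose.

**Colleague's comments.** Most readers will worry that leaky Cas9 could keep rearranging the clones during testing, but curing the guide plasmid deals with that.

My concern is that the first option admits only cells able to grow under a normally fatal condition. Such a demand recovers whichever cells have neutralised the condition. Mycobacterial geneticists meet this when deleting the essential ESX-5 secretion system: the mutants they obtain have unrelated envelope leaks that let them live without it.

Here the fatal condition is endless cutting, and the rescue is loss of the lone CAS9 copy. Six days on the plate would therefore not mean six days of accumulating changes, and the panel would be less rearranged than that schedule suggests.

Nor would it be unaltered. Most survivors of continuous induction lack CAS9, but probably lose it through the cutting, picking up other changes on the way. The evidence, from a single background, indicates about three alterations per clone under either schedule. The large difference is survival, at about 0.1% against more than 75%.

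Please choose the two-hour induction and sequence a pilot batch. If you retain a continuous arm, plate roughly a thousand times more cells, genotype CAS9, keep the clones that have lost it, and report the event responsible separately from the unselected alterations.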